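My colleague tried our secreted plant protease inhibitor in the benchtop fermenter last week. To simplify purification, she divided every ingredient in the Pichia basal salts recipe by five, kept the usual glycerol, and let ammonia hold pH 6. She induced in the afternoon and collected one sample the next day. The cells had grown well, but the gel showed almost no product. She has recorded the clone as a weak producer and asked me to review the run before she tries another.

I would repeat this clone with 5 g/L ammonium chloride added before the initial pH adjustment. Dividing the phosphoric acid by five also divided the ammonia needed to neutralize it. Her culture began with roughly 70 mM ammonium, enough to build only about 12 g/L of dry cells, and the base pump responds only to acidity.

Under these conditions, proteolysis can arrive without warning and clear away everything already secreted. Her single sample cannot separate that from weak expression. Checking daily and supplementing afterward would not bring lost protein back.

During the repeat, she should track ammonium and keep supernatant every few hours, beginning with the glycerol feed, and add more if depletion approaches. On reducing gels, a band that forms and later fades would point to degradation. She should harvest when the intact band is strongest and allow for dilution before ion exchange, since the salt adds about 12 mS/cm.

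The fix lacks controlled evidence, and the starvation explanation remains a hypothesis. An unsupplemented vessel alongside would test the benefit for her protein.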